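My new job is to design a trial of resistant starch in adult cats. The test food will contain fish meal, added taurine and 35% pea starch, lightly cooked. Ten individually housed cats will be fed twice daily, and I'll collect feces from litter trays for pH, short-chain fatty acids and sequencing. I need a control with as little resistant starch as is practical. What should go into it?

If I take out the starch, a third of the food becomes something new. A control only shows life without the treatment if its replacement ingredient leaves the animal undisturbed. Otherwise I measure the damage done by the replacement and call it a benefit of the original.

Dextrose would be the easy swap. But in dogs, around 45% can cause diarrhea, probably osmotic, along with high fecal pH, low fatty acids and altered microbiota. That mimics a prebiotic effect of starch, although tolerated diets differing fourfold in resistant starch can look much alike in total acids and bacteria. The evidence is mixed even for dogs, and I have another species and a lower dose, so this is only a suspicion. If it holds, I would overrate the peas.

I'll build the control from pregelatinized pea starch and assay both finished foods. I can't assume that cats will tolerate that either, so both go through a pilot, as would any sugar version. I'll record stool consistency, fecal dry matter, intake and weight, and inspect the trays themselves, since liquid stool lost in litter won't show in the collected mass. A usable diet should leave stools formed and weight stable. I'll repeat those checks in the main trial, and interpret fermentation only between diets that meet them.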